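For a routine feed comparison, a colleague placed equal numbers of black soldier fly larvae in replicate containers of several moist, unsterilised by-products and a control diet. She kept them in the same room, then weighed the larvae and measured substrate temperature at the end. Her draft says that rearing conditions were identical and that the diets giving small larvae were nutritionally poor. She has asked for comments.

The claim of identical conditions needs evidence from the whole rearing period. Bulk substrates produce their own heat, some within the first days and others only when the larvae are large. Neighbouring containers can differ by over 20 °C yet read the same at the finish. Excess heat may make a good feed look bad, and gentle warming may flatter one.

For this draft, she should state that temperatures before harvest were not recorded and that thermal and nutritional explanations both stand. She should not blame heat outright, since its effect on weight is poorly established and indigestible feed also yields small larvae.

In a repeat, the essential change is a core reading from every container, at least once a day from the start. Alongside it she should record pH, edge temperature, larval position and sample weight, and count survivors at the end. Overlaying the curves will show whether growth faltered around a peak. If temperatures remain close, her interpretation is stronger. If they part, she should describe performance as the outcome of each feed plus the conditions it caused.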